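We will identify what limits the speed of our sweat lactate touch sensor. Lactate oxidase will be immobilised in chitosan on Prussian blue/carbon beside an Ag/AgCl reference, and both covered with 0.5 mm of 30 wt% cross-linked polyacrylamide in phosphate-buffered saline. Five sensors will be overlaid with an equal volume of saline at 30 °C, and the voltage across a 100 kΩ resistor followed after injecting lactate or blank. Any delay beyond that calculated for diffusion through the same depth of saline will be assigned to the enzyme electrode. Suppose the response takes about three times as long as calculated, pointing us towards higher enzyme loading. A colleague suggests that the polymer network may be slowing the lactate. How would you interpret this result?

At face value, a response three times slower than calculated suggests a sluggish enzyme electrode. That inference requires lactate to diffuse through the gel about as quickly as through saline.

This would be reasonable for a dilute gel, but 30 wt% polyacrylamide is dense, with a mesh on roughly the nanometre scale. Obstruction and drag plausibly reduce even a small solute's diffusion coefficient to around a third of its free value. The characteristic time, L²/D, is roughly four minutes for 0.5 mm of saline and would rise to roughly twelve in such a gel. Hindrance alone could thus explain the whole discrepancy, while a thin enzyme film typically responds in seconds to tens of seconds. The blank cannot correct for this.

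Your colleague's objection holds: the delay cannot be assigned to the electrode, and more enzyme will probably help little. Time the response without gel and at several gel thicknesses. If it scales with thickness squared, as expected, use a thinner or more dilute gel.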